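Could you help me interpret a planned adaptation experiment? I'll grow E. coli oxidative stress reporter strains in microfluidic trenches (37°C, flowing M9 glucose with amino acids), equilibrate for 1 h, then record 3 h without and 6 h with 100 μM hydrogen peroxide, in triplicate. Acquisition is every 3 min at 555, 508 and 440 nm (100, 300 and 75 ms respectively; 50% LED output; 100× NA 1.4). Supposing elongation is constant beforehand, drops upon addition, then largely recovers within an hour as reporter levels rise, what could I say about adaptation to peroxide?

You could say that the cells adapt to sustained 100 μM peroxide within about an hour, recovering most of their growth as they induce their oxidative stress response.

The flow keeps supplying fresh peroxide, so they recover under a continuing challenge, whereas a batch culture could simply exhaust the dose. An hour is also far too short for resistant mutants to explain recovery across many separate trenches. The timing fits OxyR inducing scavengers such as KatG and AhpCF, which lower peroxide in and around the cells, although assigning the recovery to particular genes would take mutants.

Excitation light, especially at 440 nm, can generate reactive oxygen species, so could imaging be supplying much of the stress? The exposures total 475 ms every 3 minutes, and the cells go through about 60 rounds before treatment. If that dose were doing appreciable cumulative harm, elongation should drift down during those hours, yet in your scenario it is constant. The illumination is then unchanged when growth drops, and growth recovers while the light dose keeps accumulating. Photodamage therefore explains neither the drop nor the recovery.

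For each replicate, report the minimum elongation rate, the time to recovery and the final rate relative to baseline, alongside the reporter traces. Expressing the reporters as production rates, which accounts for changing dilution by growth, will show how closely induction and recovery are timed.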